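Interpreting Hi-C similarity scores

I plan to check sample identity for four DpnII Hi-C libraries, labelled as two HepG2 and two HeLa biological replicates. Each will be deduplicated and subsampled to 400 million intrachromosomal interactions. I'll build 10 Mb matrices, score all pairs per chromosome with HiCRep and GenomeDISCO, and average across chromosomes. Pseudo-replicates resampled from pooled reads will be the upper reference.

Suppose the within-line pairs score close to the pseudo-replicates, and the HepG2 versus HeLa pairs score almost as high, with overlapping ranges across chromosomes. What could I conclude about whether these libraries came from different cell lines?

You could conclude very little either way. Different lines can score almost like replicates at 10 Mb, so this result would not show that the libraries share an origin or were mislabelled.

The deciding question is whether the bins preserve what distinguishes HepG2 from HeLa, and these mostly do not. Each chromosome is reduced to roughly 5–25 bins. Loops, domains and most compartment differences, which span tens of kilobases to a few megabases, are averaged away. What remains is largely distance decay and broad chromosome organisation shared by human cells, with some contribution from large rearrangements. Smoothing in both methods blurs this further, and the pseudo-replicates only mark the ceiling without showing how low different lines should score.

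Finer bins would be a problem if counts were sparse, but 400 million intrachromosomal interactions comfortably support 40–50 kb. Rescore at that resolution with suitable smoothing. If the labels are right, within-line pairs should clearly outscore between-line pairs, chromosome by chromosome. SNP genotypes and copy-number profiles from the same reads can then confirm which line is which.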